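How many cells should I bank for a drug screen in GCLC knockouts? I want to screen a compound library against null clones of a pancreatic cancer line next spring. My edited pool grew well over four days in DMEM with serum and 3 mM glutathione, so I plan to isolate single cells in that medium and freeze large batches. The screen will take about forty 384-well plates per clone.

Fix the cloning medium before sizing the bank. Glutathione alone can pass a four-day test yet produce almost no colonies. Clone and maintain the cells in **fresh 3 mM reduced glutathione (0.92 mg/mL) plus 100 µM β-mercaptoethanol**. Ferroptosis blockers are a poor substitute because these knockouts die chiefly by apoptosis, and glutathione ethyl ester may not refill their pool.

Experience differs between labs, so compare colony formation by confirmed knockouts with and without β-mercaptoethanol at days 10 and 17. Then calculate your batches from their growth in the combination.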